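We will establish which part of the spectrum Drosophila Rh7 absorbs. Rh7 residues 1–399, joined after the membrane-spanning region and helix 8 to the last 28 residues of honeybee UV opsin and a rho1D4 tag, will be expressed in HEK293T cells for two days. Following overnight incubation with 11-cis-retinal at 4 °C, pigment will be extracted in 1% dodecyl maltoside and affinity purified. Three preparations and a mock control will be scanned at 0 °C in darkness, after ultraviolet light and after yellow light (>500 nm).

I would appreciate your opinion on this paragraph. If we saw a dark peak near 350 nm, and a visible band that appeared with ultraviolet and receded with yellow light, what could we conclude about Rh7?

Let's imagine that all three preparations agree, the mock is flat, and we still describe Rh7 wrongly. The cause would have to be something shared by every preparation and missing from the mock.

The borrowed tail fits that description. However, absorption is set by the retinal Schiff base and the residues around it, within the transmembrane bundle. We have kept all seven helices and helix 8. To turn a visible pigment into an ultraviolet one, the cytoplasmic tail would have to change the protonation of that buried linkage, which is very unlikely. It is much more likely to affect expression or arrestin binding.

Next, misfolded opsin could carry stray retinal through purification, and nonspecific Schiff bases absorb near 360 nm. With only a dark peak, that would matter. But such adducts should not form a visible band under ultraviolet light and then lose it under yellow light. That switching points to a working binding pocket, especially if the ultraviolet band recovers as the visible one recedes. Some stray retinal could distort the dark peak's shape without explaining the cycle.

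Finally, we supply retinal, whereas flies use 3-hydroxyretinal, and we measure in detergent. No control here reveals the resulting offset, but we would expect roughly 10 nm or so, while moving the peak into the visible would take about 50 nm.

So we could conclude that Rh7 forms an ultraviolet-absorbing pigment, peaking near 350 nm with 11-cis-retinal, and that it behaves as a bistable opsin: ultraviolet light produces a stable, visible-absorbing photoproduct, which yellow light drives back. The plan supports that reading, and it should carry over to wild-type Rh7. We would state the construct and chromophore alongside the maximum, and leave claims about signalling in the fly to functional experiments.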